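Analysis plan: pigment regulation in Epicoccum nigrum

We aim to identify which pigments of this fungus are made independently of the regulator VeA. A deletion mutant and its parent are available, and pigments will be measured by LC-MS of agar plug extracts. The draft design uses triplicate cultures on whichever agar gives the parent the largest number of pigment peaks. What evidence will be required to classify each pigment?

The draft selects one agar for yield, which does not ensure sensitivity to the deletion. In laboratory Aspergillus niger lacking LaeA, a high-yielding agar can conceal losses visible on another. That is only a risk for Epicoccum, and we cannot assume which medium would reveal it.

We will therefore grow both strains in triplicate on at least two contrasting media and calculate mutant-to-parent peak ratios separately for each. A medium counts for a pigment only if the parent makes it there. We will claim independence only for pigments unchanged on at least two such media, naming those media in the claim.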